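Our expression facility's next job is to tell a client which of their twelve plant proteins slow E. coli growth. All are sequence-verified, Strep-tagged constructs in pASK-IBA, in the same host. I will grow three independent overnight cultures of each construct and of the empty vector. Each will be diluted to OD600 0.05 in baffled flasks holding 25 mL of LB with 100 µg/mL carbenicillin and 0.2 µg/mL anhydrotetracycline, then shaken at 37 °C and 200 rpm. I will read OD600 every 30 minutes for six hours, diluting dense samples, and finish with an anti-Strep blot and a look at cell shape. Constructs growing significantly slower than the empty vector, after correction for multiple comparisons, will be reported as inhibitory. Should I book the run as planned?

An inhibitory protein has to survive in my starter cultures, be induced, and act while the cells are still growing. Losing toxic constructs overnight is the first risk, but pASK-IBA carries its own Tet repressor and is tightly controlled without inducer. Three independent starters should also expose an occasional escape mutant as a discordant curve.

Induction comes next, and I need to know what it does to cells carrying the backbone alone. A comparison with a sick control could make harmful proteins look harmless, and my plan never tests the control's health.

On general principles I would expect this dose to be tolerated. It is only through experiment that a timing problem has come to light: induction at inoculation can slow the empty vector and conceal real inhibition, while induction around OD600 0.5 tends to leave it unaffected. The evidence is thin and offers no established mechanism, so our host needs a quick check.

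I will first confirm that empty-vector cultures induced at 0.5 grow like solvent-treated ones, lowering the dose if they do not. Then I will grow all the cultures to that density, split them with and without inducer, and keep the blot to verify expression. The client's list will contain constructs that lose significantly more doublings in the two hours after induction than the empty vector does.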